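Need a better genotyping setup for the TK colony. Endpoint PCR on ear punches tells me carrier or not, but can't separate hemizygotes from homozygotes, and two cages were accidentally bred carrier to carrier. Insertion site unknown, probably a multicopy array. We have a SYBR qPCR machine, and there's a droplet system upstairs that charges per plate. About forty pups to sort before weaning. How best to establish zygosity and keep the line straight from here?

I'd use the droplet system. Forty pups plus controls fit on one plate, and it resolves a twofold difference more reliably than SYBR. You don't need the insertion site.

- Run your endpoint PCR first and submit only carriers. Expect about a third of those to be homozygous, if viable.
- Duplex a TK probe assay with a two-copy reference such as Tfrc or Rpp30.
- Digest purified DNA with an enzyme that cuts within each repeat but outside both amplicons, since linked copies share droplets and get undercounted.
- Start with 10 to 20 ng, diluting if TK saturates the droplets.
- Include a wild type, a water blank and two or three definite hemizygotes from carrier by wild-type matings. Homozygotes should show twice their copy number.

If cost or timing rules that out, run SYBR in triplicate with the same controls and matched primer efficiencies. Homozygotes come up one cycle earlier after normalisation. Repeat borderline samples, or test-cross to wild type, where any noncarrier pup excludes homozygosity and ten carriers out of ten strongly supports it.

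From here, breed hemizygotes to wild types so endpoint PCR is enough. Carrier females are the safer breeders, as HSV-TK often impairs male fertility. Keep homozygotes out of experiments because dose and insertion effects may differ, and wean on schedule with ear IDs if results are late.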